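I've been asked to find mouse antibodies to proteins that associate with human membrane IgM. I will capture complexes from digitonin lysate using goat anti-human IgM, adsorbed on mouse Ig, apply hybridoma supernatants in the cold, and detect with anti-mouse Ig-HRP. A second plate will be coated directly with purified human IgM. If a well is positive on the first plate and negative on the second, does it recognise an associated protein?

This is an argument by subtraction, and my two plates differ in more than one ingredient. A signal confined to one arm of a comparison can come from anything unique to that arm, including the tools used to assemble it.

The first plate has the associated proteins, but it also has the goat serum. A mouse antibody held by that serum would give exactly the pattern I want, and I could spend months hunting a partner that doesn't exist.

There is a known way for this to happen. Anti-human IgM can retain mouse IgM despite adsorption on mouse Ig, probably because antibodies to common μ epitopes escape an adsorbent that is chiefly IgG. With my detector, secreting IgM could be enough to score.

So I'll isotype each hit and require its signal to vanish without lysate. I'll add parallel plates read with protein G-HRP, which is blind to IgM, using F(ab')2 capture so that it has no goat Fc to bind. Irrelevant mouse IgM should give background on these. Only lysate-dependent IgG hits that also fail to bind purified IgM will go forward as candidates against a partner.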